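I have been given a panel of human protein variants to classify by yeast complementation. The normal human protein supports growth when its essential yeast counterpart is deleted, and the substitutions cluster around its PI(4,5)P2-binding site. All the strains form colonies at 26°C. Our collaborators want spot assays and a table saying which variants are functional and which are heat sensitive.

A table based on 26°C and 37°C could label a defective variant functional throughout that range. Warming changes the host as well as the protein. Yeast raise their PI(4,5)P2 when heated, which may explain why some lipid-pocket mutants fail at 35°C and grow again two degrees higher. That pattern comes from a handful of yeast alleles, and I don't know whether these human variants share it.

I'll therefore spot serial dilutions of every variant at 26, 30, 35, and 37°C in the first pass, with the normal human protein on every plate. Reserving 35°C for strains that fail at 37°C would miss precisely the ones I'm concerned about. I'll verify the incubators, photograph after two days, and repeat any reversal.

If one holds up, I can overexpress the lipid kinase Mss4 at the failing temperature alongside an empty vector. Rescue would support compensation by PI(4,5)P2 without proving it.

The table will have a column for each temperature, with missing conditions marked untested. Its calls will apply to these constructs in yeast.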